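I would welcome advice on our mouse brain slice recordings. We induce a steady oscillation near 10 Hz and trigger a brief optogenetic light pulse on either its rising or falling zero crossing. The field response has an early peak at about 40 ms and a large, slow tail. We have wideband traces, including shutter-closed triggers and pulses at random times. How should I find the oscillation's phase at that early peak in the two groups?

The standard choice, zero-phase filtering with a Hilbert transform, lets that slow tail influence earlier estimates. Groups that start half a cycle apart may consequently seem almost synchronized by the early peak. Verified onset phases will not protect you, and you should not retune the trigger because of such a collapse.

Instead, truncate each raw sweep at the early peak. Compute its Fourier transform, discard negative frequencies and double positive ones. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times that slice's frequency. Transform back and take the closing sample's angle. The group means should stay close to opposite. Assess the trigger separately, using sweeps truncated at light onset.

Backward leakage is a probable explanation drawn from human EEG, so check it in slices. Add the averaged random-pulse response to shutter-closed sweeps and process them both ways. If only the zero-phase estimates converge, addition alone suffices. Light might still reset the real network, which a lagging causal estimate would barely register at 40 ms.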